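Total GSK3β does not always stay constant on a western blot after CHIR99021 treatment. In embryonic goose skin, its signal is lower than in controls from four to twelve days after a single dose, while β-catenin is higher. Because the drug is a kinase inhibitor, it is tempting to expect only activity to change, and to require equal total GSK3β in treated and vehicle lanes. That rule can reject properly treated samples.

The fall does not last. Sixteen days after a yolk-sac injection on day 9 of incubation, expect control levels of GSK3β with 1,000 or 2,000 ng per egg and an overshoot with 5,000 ng, while β-catenin still tends to be raised. Whether this reflects time since dosing or developmental stage is unclear. Either way, requiring a fall is also a mistake.

Why the signal falls is unknown. Each cell might hold less GSK3β, or the treated skin, whose structure also changes, might contain a different mix of cells. A fall is not established for cultured mammalian cells, exposures shorter than four days or other GSK3 inhibitors. Don't count on a steady total there either.

A shifting total can also change the phospho-Ser9/total ratio. If the total halves while the phospho band stays constant, the ratio doubles with no gain in phosphorylated protein. Report both bands alongside any ratio, and don't pass or fail samples on Ser9 phosphorylation, which this ATP-competitive drug does not need in order to act.

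Before writing an acceptance rule, blot total GSK3β and β-catenin in replicate treated and vehicle samples at your own dose and time. Normalize each separately to a loading control, and never use GSK3β as that control. β-actin is workable, and adding a total-protein stain checks whether it has shifted too. If GSK3β holds steady, changes in the ratio reflect the phospho band under those conditions.

GSK3 marks β-catenin for destruction, so a rise in β-catenin is the first pass criterion to try. Check that it separates treated samples from the variation among your vehicle replicates. If the result is unclear, blot the downstream proteins LEF1 and c-Myc, which also rise in treated goose skin. Don't fail samples just because RNA sequencing shows no Wnt pathway enrichment, which can be absent even when these proteins are raised.

Judge the treatment by the downstream proteins with comparable loading, and don't reject a batch just because total GSK3β fell, held steady or rose.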